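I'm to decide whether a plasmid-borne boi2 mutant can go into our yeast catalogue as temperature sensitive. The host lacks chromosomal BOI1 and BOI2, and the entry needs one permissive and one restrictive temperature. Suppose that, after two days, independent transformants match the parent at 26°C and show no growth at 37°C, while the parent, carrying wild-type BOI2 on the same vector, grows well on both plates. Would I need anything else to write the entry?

I should think about when a pair of temperatures can mislead. Some full-length boi1 alleles on plasmids let yeast grow at 26°C and at 37°C, although the same cells fail at 35°C. Someone looking at just the outer two plates would wrongly declare them insensitive to temperature. That mistake requires a mutant that passes at 37°C.

Mine would be failing at 37°C. The parent's growth on that plate shows that the medium and the heat are tolerable with wild-type Boi2, and the 26°C plate shows that I spotted viable mutant cells. Those comparisons establish temperature sensitivity, whatever is wrong with the protein.

Could a 35°C plate change the call? Growth there would leave the failure at 37°C standing, and failure there would just add another restrictive temperature. The catalogue asks for only one, and I'm making no claim about where the defect begins.

The two plates are enough. I'll enter the strain as temperature sensitive, permissive at 26°C and restrictive at 37°C.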